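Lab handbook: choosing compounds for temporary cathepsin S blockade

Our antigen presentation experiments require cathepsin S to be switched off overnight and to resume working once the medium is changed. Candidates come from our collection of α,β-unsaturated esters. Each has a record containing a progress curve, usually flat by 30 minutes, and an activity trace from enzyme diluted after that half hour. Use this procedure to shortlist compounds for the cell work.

1. Retest before shortlisting. These esters can inhibit promptly but become permanent hours later, which neither existing trace would reveal.
2. Incubate enzyme with excess candidate for 1 and 12 hours to expose that change.
3. Keep a vehicle tube for each duration, because ageing alone costs activity.
4. Dilute 100-fold into substrate at about five times Km to discourage rebinding, then divide each final rate by its control's.
5. Advance candidates whose recovery stays high. Declining recovery suggests that the blockade could outlast the medium change.
6. Test longer if your treatment is longer, since 12 hours is not an established cutoff.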